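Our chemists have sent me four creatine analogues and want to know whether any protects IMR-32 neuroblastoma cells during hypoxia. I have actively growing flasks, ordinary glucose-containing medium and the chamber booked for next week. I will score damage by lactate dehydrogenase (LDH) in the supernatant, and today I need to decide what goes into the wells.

I'll put full 10% serum in the deoxygenated medium and subtract its LDH using cell-free blanks. Omitting it for a cleaner signal could erase most of the injury, seemingly because idle cells burn less ATP on translation. By that logic, anything slowing translation should protect, so I'll include 5 µg/mL cycloheximide as a control. Only one line supports this serum effect, and some non-neuronal tumour lines show the reverse. My first run will therefore compare serum with none, in air and hypoxia, over 24, 48 and 72 hours.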